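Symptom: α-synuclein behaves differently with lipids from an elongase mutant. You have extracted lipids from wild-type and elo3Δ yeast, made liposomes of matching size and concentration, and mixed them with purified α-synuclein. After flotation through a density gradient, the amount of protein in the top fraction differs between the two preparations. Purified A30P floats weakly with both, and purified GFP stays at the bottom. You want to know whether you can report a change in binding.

The customary controls are a soluble protein and a binding-impaired mutant, and in living yeast they can make a general defect look specific. Cells with disturbed sphingolipid synthesis mishandle abundant plasma membrane proteins, so that even lipid-anchored GFP forms puncta and may become toxic. Soluble GFP and A30P barely load that delivery system. Experiments on localization or growth consequently need inert GFP anchored to the same membrane.

Your assay contains purified protein and liposomes. There is no trafficking to fail, so the customary controls serve, and you can read flotation as binding.

1. Divide the protein in the floating fraction by the total recovered from each gradient.
2. Subtract the corresponding value from a gradient without liposomes.
3. Check that both kinds of liposome reach the top with similar recovery.
4. Compare the corrected fractions across independent lipid extracts.

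If the difference repeats, report that α-synuclein binds the two lipid mixtures differently. Whether that accounts for anything seen inside elo3Δ cells is a separate question.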